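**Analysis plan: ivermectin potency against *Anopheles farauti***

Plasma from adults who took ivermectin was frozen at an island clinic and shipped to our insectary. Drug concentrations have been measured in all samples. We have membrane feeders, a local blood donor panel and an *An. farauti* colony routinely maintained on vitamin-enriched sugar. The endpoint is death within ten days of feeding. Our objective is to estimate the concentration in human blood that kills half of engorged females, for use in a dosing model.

Feeding these samples unaltered could give the model an LC50 biased in an unknown direction. Relative to whole blood, plasma understates killing in *An. dirus* and overstates it in *An. minimus*, and drug-free controls reveal neither error. We will therefore transfer no correction between species.

**Meals.** We will add fresh, compatible red cells to a hematocrit of 0.45 and define C as plasma concentration × 0.55. Because equivalence is unestablished, reconstituted and fresh blood will first be compared in *An. farauti* at matched, partly lethal concentrations.

**Rearing.** Extended supplementation can inflate the LC50, whereas brief supplementation appears to aid survival with little shift. Adults will receive 5% multivitamin syrup with 5% sucrose for their first 48 hours, then 10% sucrose. They will feed at 5–7 days old, after 16–20 hours on water.

**Model.** We will fit mortality = b + (1 − b) × C^h / (LC50^h + C^h), estimating baseline mortality b and slope h. The diet evidence is limited and comes from other species, so both b and the LC50 will be checked against sucrose-only females from the same cohort.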